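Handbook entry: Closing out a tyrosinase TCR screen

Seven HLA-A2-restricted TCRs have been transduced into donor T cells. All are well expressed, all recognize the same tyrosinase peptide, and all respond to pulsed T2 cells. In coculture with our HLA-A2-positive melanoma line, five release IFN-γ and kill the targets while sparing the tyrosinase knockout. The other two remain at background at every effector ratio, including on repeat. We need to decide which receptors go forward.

Drop the two nonresponders and rank the other five, as follows.

1. Check that the line presents the epitope. An antigen-positive line can display too little of one epitope to activate useful TCRs, perhaps because of antigen level or cell background. When every TCR against an epitope fails, you need targets with more antigen and a different background before rejecting any. Here, five receptors against the very same peptide respond, so the line is already a valid test.

2. Check the knockout wells for each responder. All five spare these cells, which ties their activity to tyrosinase. A receptor that attacked the knockout would be removed.

3. Confirm that effector ratios were calculated from TCR-positive cells, over a range such as 1:1 to 1:50. This keeps differences in transduction from appearing as differences in potency.

4. Record the two failures as nonrecognition of naturally processed antigen on a validated target. Their responses to T2 cells do not rescue them, because pulsing bypasses processing and can load far more peptide than a tumor displays. You do not need to build more target lines to make this decision.

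5. Rank the five survivors by IFN-γ release and killing across the effector titration, together with peptide sensitivity. Use these functional measurements because multimer brightness can overstate or understate a receptor's performance.

6. Test the five in purified, transduced CD4 cells. Peptide curves in CD8 cells can look almost identical, whereas activity in CD4 cells reveals which receptors work without the CD8 coreceptor.

7. Confirm the finalists on material closer to the intended use, such as HLA-A2-positive, tyrosinase-positive melanoma cells from patients. Recognition of an established line does not prove presentation in a patient's tumor.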